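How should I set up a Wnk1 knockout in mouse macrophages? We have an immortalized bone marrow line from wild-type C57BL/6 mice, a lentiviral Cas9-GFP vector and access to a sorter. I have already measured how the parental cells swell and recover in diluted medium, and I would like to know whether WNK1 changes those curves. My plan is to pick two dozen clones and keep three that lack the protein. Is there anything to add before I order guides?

**Best answer:** Change the parent line to one lacking NLRP3, ASC or caspase-1. Your present cells will probably give only wild-type and heterozygous clones.

WNK1 senses falling chloride and activates cotransporters that restore chloride and potassium. Without it, greater ion loss promotes NLRP3 inflammasome activation, so nulls probably die by pyroptosis as you grow them. Sorting earlier or saving small colonies leaves that pressure in place. Heterozygotes will not do, since one allele still restrains NLRP3.

1. Confirm that you can do without the inflammasome. For volume curves, you usually can.
2. Obtain a deficient line, or knock out one of those three genes first and verify that LPS plus nigericin no longer releases IL-1β. RIPK1 deficiency is no substitute.
3. Deliver Cas9-GFP with guides against Wnk1 exon 1, sort green cells and isolate single clones.
4. Screen 30–40, expecting roughly one null in five. At null frequency p, the chance of at least one among n clones is 1 − (1 − p)^n. Revise p after your first batch.
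5. Verify by sequencing and immunoblotting, with a gradient gel and overnight cold transfer for this large protein.
6. Compare nulls with control clones from the same deficient parent. Follow propidium iodide uptake or LDH release, because dying cells can swell as though regulation had failed.

If you later need the inflammasome, immortalize macrophages from floxed Wnk1 mice carrying CreERT2. Expand them first, give 4-hydroxytamoxifen for 48 hours at a dose titrated by immunoblot, and assay promptly beside treated controls, without cloning.

The evidence is limited, and death during cloning is inferred, so rare nulls may be obtainable from wild-type cells. You can check by editing both parents with the same guides and comparing initial editing efficiency with final null yield.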